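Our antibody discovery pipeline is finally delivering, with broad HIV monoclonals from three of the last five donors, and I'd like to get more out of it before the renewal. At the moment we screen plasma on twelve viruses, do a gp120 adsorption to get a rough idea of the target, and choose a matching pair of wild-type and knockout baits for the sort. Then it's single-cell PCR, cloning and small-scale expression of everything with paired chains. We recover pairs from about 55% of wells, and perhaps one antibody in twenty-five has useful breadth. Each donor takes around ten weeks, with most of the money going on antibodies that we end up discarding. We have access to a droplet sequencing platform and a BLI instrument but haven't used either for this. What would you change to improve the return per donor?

I'd move the selection ahead of cloning, since your largest cost is making antibodies that you discard. Your 55% pair recovery is respectable, and improving it alone would mostly give you more of those. In order of priority, I would do the following.

1. Sequence first and group cells into lineages. Express one or two members of each, favoring expanded families, heavy mutation, long heavy-chain CDR3s or insertions and deletions. Keep perhaps a fifth of your slots for singletons and ordinary-looking sequences. Test these rules on your three successful donors to see which hits you would have missed.

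2. Screen before making plasmids. Transfect linear PCR expression cassettes into 293T cells in 96-well plates and harvest after about three days. Test supernatants on three or four tier 2 viruses that the donor's plasma neutralizes, plus an MLV control. Clone only the hits, then go back for their relatives, which may be broader.

3. Use the BLI to measure supernatant IgG on protein A sensors, so that poor expression isn't mistaken for inactivity. It can also bin hits by competition, but let neutralization decide what advances.

4. Tighten the sort. Requiring binding to native-like trimers from two clades, in different colors, enriches for breadth. Keep the knockout bait when mutant pseudoviruses confirm the target, since gp120 adsorption alone says little about the epitope. Activity that survives it may be apex, interface or gp41 directed, but can also be N332 dependent, so you could pick the wrong bait. Whatever the adsorption shows, test single and double N332 supersite glycan knockouts in four or more backgrounds alongside apex mutants. How often N332 activity resists depletion seems to vary between cohorts, so compare the two assays in your own donors.

5. Pilot the droplet platform with barcoded baits, as in LIBRA-seq, on a donor you have already solved. It gives paired sequences and binding profiles together, but loses many cells and requires gene synthesis. It is worthwhile with thousands of bait-positive cells, whereas plates remain better for a few hundred.

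Before the renewal, I'd adopt the first three and mine your existing sequences for untested relatives of your best antibodies. If a good plasma yields nothing with baits, fall back on memory B cell culture with direct microneutralization screening.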